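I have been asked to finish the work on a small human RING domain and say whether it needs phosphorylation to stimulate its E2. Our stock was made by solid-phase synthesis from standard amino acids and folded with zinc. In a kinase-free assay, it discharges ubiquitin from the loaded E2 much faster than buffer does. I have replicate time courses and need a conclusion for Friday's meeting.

The natural first move is to compare discharge rates with and without the RING domain and conclude that it works unphosphorylated. I would hesitate if it had been expressed in E. coli, where host kinases can add Ser/Thr phosphate that supports activity. But our domain was assembled chemically from unmodified residues and has never met a kinase, so phosphatase would have nothing to remove.

I will fit the time courses as usual and report that this domain does not require phosphorylation to stimulate discharge in vitro. Regulation of the whole protein in cells remains a separate question.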